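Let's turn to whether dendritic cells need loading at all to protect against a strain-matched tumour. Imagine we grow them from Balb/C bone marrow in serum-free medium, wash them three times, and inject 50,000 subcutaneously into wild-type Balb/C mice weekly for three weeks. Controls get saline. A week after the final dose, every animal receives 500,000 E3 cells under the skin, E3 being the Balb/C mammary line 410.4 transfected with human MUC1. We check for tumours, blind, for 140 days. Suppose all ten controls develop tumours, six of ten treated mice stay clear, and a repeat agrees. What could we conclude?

Let's list what the treated mice receive that the controls don't, and ask whether any of it reappears on the tumour. The obvious candidate would be calf serum. Dendritic cells grown in it present bovine proteins, and cultured tumour cells carry the same proteins, so we could vaccinate by accident. But our cells are grown serum-free. To reopen that route, we'd need a foreign supplement shared with the tumour culture, and nothing here points to one. Three washes leave very little free cytokine or medium, and saline supplies no antigen.

Next we have plastic, pipetting and centrifugation, which can partly mature dendritic cells. That could help them stimulate the host, but it supplies no tumour antigen, so it belongs to how an unloaded preparation might work. Needle injury occurs in both groups.

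Now let's circle human MUC1, which is foreign to these mice. Could it produce the difference by itself? We'd need it to cause frequent spontaneous rejection, yet every control gets the same cells and develops a tumour, in both experiments. Our dendritic cells never encounter human MUC1 in culture, so they haven't been accidentally loaded with it either. It might become one target once treatment has stimulated the host, which limits how far we generalise, but the treatment still makes the difference. And six of ten staying clear for 140 days, reproduced, is well beyond a brief growth delay.

So we can conclude that these dendritic cells protect a substantial fraction of mice, around 60%, against E3 without antigen loading. We haven't established the mechanism or whether loading would improve protection. To extend the claim to tumours with no foreign antigen, we'd challenge with parental 410.4, but the result in this model stands.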